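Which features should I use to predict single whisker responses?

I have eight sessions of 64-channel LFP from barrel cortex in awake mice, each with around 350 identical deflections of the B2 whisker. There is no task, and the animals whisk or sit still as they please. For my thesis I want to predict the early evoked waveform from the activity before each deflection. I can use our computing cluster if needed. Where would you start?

Start with one channel near layer 4 and two features, voltage level and a synchronization ratio. The important part is to fit the ratio's frequency band separately for each session.

You will usually see 1–5 Hz power divided by 1–50 Hz power. That definition was inherited from anesthesia, but your mice switch between states that differ up to around 20 Hz. Keeping it could lose a third or so of the predictable variance. A bigger model on your cluster cannot restore information the ratio has thrown out.

1. Split the trials into 70% for training and 30% for testing.
2. Subtract onset voltage from the first 25 ms of each response. Fit two principal components on the training set, and use their weights as targets.
3. Get level by averaging the 10 ms before the deflection and subtracting the average from 1000 to 200 ms before it. Make sure no filter smears the response into those windows.
4. Take the spectrum of the last two prestimulus seconds and compute power(a–b Hz)/power(1–50 Hz). You might try a = 1, 2 and 4, with every integer b from 5 to at least 40. Don't stop at 10, because winners commonly lie in the twenties or beyond.
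5. For every band, classify weight quintiles from the two features with a support vector machine, and output the predicted quintile's mean. Linear regression may also do.
6. Keep the band that wins five-fold cross-validation inside the training set. If you can't tune, try about 1–27 Hz.
7. On test trials, calculate 1 − SSE/SST for the winner and for 1–5 Hz. SSE sums squared prediction errors, and SST sums squared deviations from the mean response. Report the bands too.

This has only been established in a small number of passively stimulated mice, so check that your gain beats two bootstrap standard errors and that shuffled trials give no prediction. Leave the other 63 channels until then. They will probably add nothing, and current source density features can hurt.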